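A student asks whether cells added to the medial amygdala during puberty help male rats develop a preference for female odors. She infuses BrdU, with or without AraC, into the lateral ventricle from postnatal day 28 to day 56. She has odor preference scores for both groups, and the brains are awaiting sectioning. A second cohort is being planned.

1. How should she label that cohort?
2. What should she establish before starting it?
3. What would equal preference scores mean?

1. She should inject BrdU intraperitoneally in both groups. Ventricular BrdU and AraC act mainly near the ventricles and, on limited evidence, appear to miss the medial amygdala even over four weeks.
2. She should establish that AraC suppresses new cells there. Using injected BrdU, she calculates 1 − (mean AraC count ÷ mean vehicle count) in the amygdala and a periventricular control. Suppression only in the control calls for separately validated local infusion or another target.
3. Without demonstrated amygdala suppression, equal scores would reveal nothing about those cells' role.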